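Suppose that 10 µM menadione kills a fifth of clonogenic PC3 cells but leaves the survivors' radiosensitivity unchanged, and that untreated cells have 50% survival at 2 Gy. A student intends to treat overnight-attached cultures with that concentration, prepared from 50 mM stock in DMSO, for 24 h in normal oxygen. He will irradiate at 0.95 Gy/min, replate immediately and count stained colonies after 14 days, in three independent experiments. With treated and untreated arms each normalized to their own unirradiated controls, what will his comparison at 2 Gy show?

The comparison depends on separating menadione's own toxicity from any change in the response to radiation. If untreated cells have a plating efficiency of P, menadione alone reduces it to 0.8P. A dose of 2 Gy halves each value, giving 0.5P without the drug and 0.4P with it. The treated dishes will therefore have fewer colonies for the same number of cells seeded, which could be mistaken for sensitization. Normalizing each arm to its own unirradiated control removes that effect, because 0.4P divided by 0.8P is 0.5. If some drug-killed cells detach and are lost before counting, the plating efficiency changes equally in both treated groups and still cancels.

The solvent deserves a check because DMSO scavenges hydroxyl radicals and can protect cells from radiation. Diluting a 50 mM stock to 10 µM is a 5,000-fold dilution, leaving 0.02% DMSO, or about 3 mM. Substantial protection generally needs concentrations tens to hundreds of times higher, so this amount should have a negligible effect.

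Immediate replating could also matter, since it allows no holding period for repair of potentially lethal damage. Both arms receive the same handling and the same exposure of about 2.1 minutes, however, and the survivors are stipulated to have unchanged radiosensitivity. There is no reason for this timing to separate them.

The comparison will show a surviving fraction of about 0.50 at 2 Gy in both arms, giving a treated-to-untreated ratio of about 1 and no radiosensitization. Menadione's toxicity will appear separately as a loss of about 20% of clonogenic cells without irradiation. Combined survival would be 40% only if expressed relative to cells that received neither drug nor radiation.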